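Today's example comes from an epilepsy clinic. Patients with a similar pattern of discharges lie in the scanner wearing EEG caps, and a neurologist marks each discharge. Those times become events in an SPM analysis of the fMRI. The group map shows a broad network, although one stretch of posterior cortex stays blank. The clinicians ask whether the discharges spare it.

Before you answer, remember that a blank can mean that no statistic was ever computed. EEG hardware can dim nearby cortex, with the cables the likely culprit. Unless a voxel stays above 80% of the global mean throughout, SPM's default mask discards it, and losing it in one patient loses it for the group. A kinder p-value cannot bring it back.

So put every patient's mask, and the group's, over the anatomy. What fraction of that cortex is inside? Do the gaps match dark patches in the mean images, along the cable path?

Where signal survives, take each patient's normalised, smoothed mean, M, and the average across patients, G. Multiply their smoothed volumes by G / M, avoiding near-zero M, refit both levels, and inspect the masks again. Dimming common to everybody will remain, and may require a lower intensity threshold with an explicit brain mask.

This repair has had little validation, so check whether patients' estimates track 1 − M / G. It also leaves temporal signal-to-noise unchanged. If the signal is unusable, tell the clinicians that the region cannot be assessed.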